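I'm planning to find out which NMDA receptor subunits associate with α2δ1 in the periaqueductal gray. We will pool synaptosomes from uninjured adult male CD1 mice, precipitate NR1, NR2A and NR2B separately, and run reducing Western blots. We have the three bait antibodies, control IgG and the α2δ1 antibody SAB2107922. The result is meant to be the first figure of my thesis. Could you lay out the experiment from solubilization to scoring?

Order the antibody against the α2 N terminus (residues 1–15, Sigma C5105) and use it on every precipitate. Yours recognizes internal residues 527–576. In this preparation it detects α2δ1 with NR2A but largely misses it with NR1 and NR2B, so your figure would show a shared association as NR2A-specific. A strong input band would not rule out that error.

1. Put about 800 µg of synaptosomal protein in 2 mL of 50 mM Tris-HCl, pH 7.5, 50 mM NaCl and 1% NP-40 with protease and phosphatase inhibitors.
2. Sonicate twice for 10 seconds and solubilize overnight, all at 4 °C.
3. Precipitate each subunit alongside control IgG, and wash the beads.
4. Elute in reducing 2× Laemmli buffer for 10 minutes at 100 °C. Run 12% gels and transfer to 0.2 µm PVDF.
5. Probe all precipitates with C5105 and look for α2 near 150 kDa.
6. For confirmation, probe for the δ1 chain with HPA008621. Reduction separates it from α2, so expect a much smaller band.

If you also use SAB2107922 and it disagrees, reload the eluates to give equal, unsaturated N-terminal signals, then probe with the internal and δ1 antibodies. If the internal signals even out, load more or stay with C5105. If the gap persists and δ1 is present, score by the N-terminal and δ1 signals. If δ1 is absent, verify the N-terminal band before calling an association.

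If you have too little eluate for that second run, build the figure from the C5105 blots, counting a subunit as associated when its signal exceeds control IgG.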